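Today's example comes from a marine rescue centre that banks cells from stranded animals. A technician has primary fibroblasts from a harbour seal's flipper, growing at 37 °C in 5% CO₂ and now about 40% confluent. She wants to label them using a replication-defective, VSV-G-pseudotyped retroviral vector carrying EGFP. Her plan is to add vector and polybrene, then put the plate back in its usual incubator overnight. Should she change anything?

No, her plan is sound. We would hesitate if that flipper belonged to a sea turtle, whose cells grow near 26 °C. Mammalian retroviral vectors deliver genes poorly in such cool cultures, so we would give those cells 12–20 hours at 37 °C for the infection and then cool them again. But look at where the seal cells live. They are already at 37 °C, which suits the vector too. She should infect in the usual incubator under biosafety level 2 practice, change the medium tomorrow, and look for fluorescence in about three days.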